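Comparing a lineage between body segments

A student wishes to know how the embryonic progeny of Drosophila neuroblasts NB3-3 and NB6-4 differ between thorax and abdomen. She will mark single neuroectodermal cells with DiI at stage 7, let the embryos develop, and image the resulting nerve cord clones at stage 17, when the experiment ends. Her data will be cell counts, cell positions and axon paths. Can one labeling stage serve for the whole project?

One stage is sufficient here. Timing becomes a difficulty when these lineages are labeled by heat-induced Flybow recombination. A shock at stages 5–8 then produces too few clones from six late-delaminating neuroblasts, including these two, and a separate stage 11 cohort is needed. Flybow clones from early neuroblasts also tend to lack their first-born cells.

The student, however, applies dye directly. The progenitor is marked from the moment of application, with no recombination to wait for, and its descendants inherit the labeled membrane however late it delaminates. Dye is unsuitable for following cells into the late larva, but her observations finish in the embryo.

The standard procedure therefore applies. Deposit a small droplet of DiI on one cell in the appropriate region of the neuroectoderm, and confirm that only that cell is labeled. Let the embryo reach stage 17, image the entire clone, and identify it from reference descriptions. Record its segment, cell number and projections. She should label at stage 7 throughout and compare the thoracic and abdominal clones as complete embryonic lineages.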